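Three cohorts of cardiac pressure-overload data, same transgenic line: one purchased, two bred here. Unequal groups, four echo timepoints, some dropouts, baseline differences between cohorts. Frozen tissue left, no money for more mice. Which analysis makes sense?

Fit one linear mixed model to all three cohorts, which handles unequal groups and incomplete follow-up. Choose a primary echo outcome and, if the first echo was before surgery, model the later three as outcome ~ baseline + group * time + cohort * time + (1 | mouse), with time categorical. Include sex if it varies, and genotype by surgery if you have shams. Show each cohort's effect and confidence interval beside the pooled estimate. A cohort containing only one group can't separate group from cohort.

Dropouts that died probably had the worst hearts, so report survival by group and repeat the analysis with pessimistic values for them. Avoid carrying the last observation forward. A joint longitudinal and survival model is better if deaths were numerous.

Before fitting, use a little frozen tissue to genotype every mouse for the Nnt deletion, assuming a C57BL/6 background. Purchased and home-bred animals can differ in J versus N ancestry, which can alter the response to pressure overload, and the PCR is cheap. If Nnt varies within cohorts, add it as a covariate. If it coincides with cohort, report that the two can't be separated.

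If you recorded gradients across the band, check that the load was comparable. Remaining tissue is best spent on Nppa, Nppb, Myh7 and Col1a1 qPCR to corroborate the echo.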